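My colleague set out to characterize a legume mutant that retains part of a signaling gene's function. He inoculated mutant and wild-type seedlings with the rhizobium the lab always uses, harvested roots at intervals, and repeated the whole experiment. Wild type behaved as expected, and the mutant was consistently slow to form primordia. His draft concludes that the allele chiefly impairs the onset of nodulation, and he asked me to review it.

The work supports a narrower sentence: "Primordium formation was delayed with this strain." An indifferent partner can make a weak allele's defect look earlier and harsher, hiding what the gene does later. Neither his repeats nor his punctual controls exclude this, since wild type can keep normal time with either a good or a middling partner.

The essential addition is a highly compatible strain. If none is known, he can choose by wild-type shoot dry weight under low nitrogen. He should apply the old and new strains separately to both genotypes, in one experiment and at one density. After checking infection threads around day 3, he should count primordia, white nodules and pink nodules around days 4, 10 and 18, adjusted to his species. He can then test whether the mutant's deficit changes with the partner. Later sections and acetylene reduction would show whether mature nodules are sound.

Defects common to both strains can be credited to the allele under these conditions. This concern rests on one allele in one host, so his delay may well hold.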